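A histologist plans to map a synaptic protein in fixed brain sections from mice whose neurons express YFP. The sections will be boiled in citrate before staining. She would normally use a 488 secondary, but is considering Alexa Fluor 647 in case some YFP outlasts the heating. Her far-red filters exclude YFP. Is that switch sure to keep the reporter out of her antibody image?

Her filters exclude YFP, so yes, the switch works however much reporter remains. With a 488 secondary, any surviving YFP would pass for synaptic protein and could supply the entire signal. In fixed zebrafish retinal sections, YFP can withstand both borohydride bleaching and the citrate boiling that quenches GFP. Laboratories report differing results, and in mouse brain survival is only a risk. To check, she should image unstained sections after her exact treatment, at staining exposure, beside treated non-transgenic tissue. Unless they match, she should keep the target in far-red.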